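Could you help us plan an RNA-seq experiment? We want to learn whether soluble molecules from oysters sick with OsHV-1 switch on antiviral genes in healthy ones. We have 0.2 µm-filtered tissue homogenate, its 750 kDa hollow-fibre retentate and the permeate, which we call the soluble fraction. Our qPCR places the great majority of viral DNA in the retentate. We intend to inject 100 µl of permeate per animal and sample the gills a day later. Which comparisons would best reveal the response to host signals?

Establish that the soluble fraction cannot infect before you pay for sequencing. Roughly a twentieth of OsHV-1 can get past 750 kDa, whatever its diameter suggests, and that can be as lethal on injection as whole homogenate. Your antiviral signature could simply reflect infection.

1. Refilter the permeate at 500 kDa and bring all fractions to equivalent volumes with virus-free seawater.
2. Multiply each fraction's copies per ml by 0.1 ml to get the dose per oyster. The share left in the retentate does not tell you this.
3. Inject susceptible oysters with new permeate, homogenate or seawater, and follow survival through the whole disease course. Sampling after one day would miss later deaths.
4. If the permeate remains infectious, drop to 300 kDa and retest, accepting that you may lose signalling proteins.
5. Then compare expression after validated permeate, identically processed healthy-oyster permeate and seawater.

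The 500 kDa recommendation has limited backing, and survivors can still carry virus. Check your reads for viral transcripts before crediting any response to host molecules.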